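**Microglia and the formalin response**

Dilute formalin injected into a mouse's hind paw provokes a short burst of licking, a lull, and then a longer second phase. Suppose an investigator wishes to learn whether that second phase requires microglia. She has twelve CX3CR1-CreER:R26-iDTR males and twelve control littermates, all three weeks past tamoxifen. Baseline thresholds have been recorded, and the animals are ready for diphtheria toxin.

Schedule formalin for the third day after the last toxin dose. Testing sooner probably confounds two losses, because the toxin also kills pain-promoting macrophages in the dorsal root ganglia, even three weeks after tamoxifen. These regain their numbers by day 3, when spinal microglia are still largely absent.

The interval rests on sparse evidence, and macrophage depletion can also suppress the second phase alone. Selectivity must therefore be shown histologically. Stain cord, ganglia and paw skin from the tested mice, and require depleted microglia alongside normal macrophage counts at both peripheral sites.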